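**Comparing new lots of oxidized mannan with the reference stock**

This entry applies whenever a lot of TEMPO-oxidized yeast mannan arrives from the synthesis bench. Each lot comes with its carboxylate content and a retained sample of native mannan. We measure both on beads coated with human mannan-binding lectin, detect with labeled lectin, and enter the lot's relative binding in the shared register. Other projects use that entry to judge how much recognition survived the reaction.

1. Prepare Tris-buffered saline with Tween-20 at 5, 30 and 100 mM CaCl₂. Testing at 5 mM alone can undervalue a lot, however greatly calcium exceeds carboxylate, whereas 30 mM and higher can restore some binding.
2. Keep each level through capture, washing and detection, because all three contribute to the signal.
3. Dilute both polymers twofold from 100 ng/mL to well under 3 ng/mL in each buffer, since saturation hides differences.
4. Include matching blanks and excess-EDTA tubes to establish background and confirm calcium-dependent binding.
5. Divide the lot's concentration by the native concentration giving the same unsaturated net signal. A ratio that decreases while the native curve holds steady reveals a buffer contribution.
6. Register the ratio at the lowest level where it plateaus, extending the series if necessary. Recovery is partial, and this remainder is what calcium cannot repair.
7. Record all levels for every lot, because evidence is sparse and no standard correction exists.
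8. Add a measurement near 1.2 mM free calcium for physiological projects, since high calcium is only diagnostic.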